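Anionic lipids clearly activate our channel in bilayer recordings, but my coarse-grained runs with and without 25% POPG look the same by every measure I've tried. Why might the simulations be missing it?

My best bet is that your protein model cannot respond. If you are using Martini with an elastic network, it holds the channel near its starting conformation, so POPG can bind without opening anything. I would consider these causes in order:

1. The restraints prevent gating. Simulate open and closed structures separately and compare POPG binding, since an activator should favour the open state. Simply deleting the network usually destabilises the fold.

2. Gating is too slow. Opening often takes milliseconds, so even a flexible model may show nothing. Compare POPG to POPC exchange free energies at candidate sites in each state.

3. Binding is undersampled. Buried sites fill slowly, so aim for three to five independent runs of 10 to 20 µs, with repeated binding and unbinding.

4. The interaction needs finer detail. Martini treats hydrogen bonds and electrostatics crudely. Backmap bound poses and run several atomistic replicas of 0.5 to 1 µs, checking protonation states and matching your recording salt.

Start by checking whether elastic bonds span the helices that must move, then calculate POPG occupancy and residence times from your existing runs with PyLipID. Specific, reversible binding to a rigid protein points to the first two causes, few exchanges to the third, and no enrichment to the fourth.

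If these lead nowhere and your pore can dewet and admit lipids, compare both membranes with the cavity wet and with water restrained out, since an effect on lipid entry may show only while it is wet.

If you have only one structure, neutralise basic residues at the best site and test whether POPG activation weakens in your recordings.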